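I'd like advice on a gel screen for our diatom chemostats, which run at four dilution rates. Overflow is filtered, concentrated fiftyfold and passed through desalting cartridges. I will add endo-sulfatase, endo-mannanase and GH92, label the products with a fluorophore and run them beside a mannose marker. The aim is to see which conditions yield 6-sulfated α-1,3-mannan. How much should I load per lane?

Heavier loading won't help if digestion never happens, and polymers retained in concentrated exudate may block it entirely. Put the overflow through anion exchange first, trying a 1.35 M NaCl wash and 2.5 M elution, then desalt. Without that enrichment, an empty lane is inconclusive. The effect is not well characterised, so run purified sample spiked with mannan beside spiked buffer. Also, expect GH92 to leave a mannose-6-sulfate band. Little will match your mannose marker unless you add a second, exo-acting sulfatase that acts on this monomer.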